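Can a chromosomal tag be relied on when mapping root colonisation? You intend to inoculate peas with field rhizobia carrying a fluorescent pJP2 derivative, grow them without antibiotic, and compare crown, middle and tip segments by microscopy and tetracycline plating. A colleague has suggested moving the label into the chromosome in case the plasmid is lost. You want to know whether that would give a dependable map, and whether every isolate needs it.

Measure plasmid retention in each isolate first, and try a chromosomal tag in those that lose the plasmid. The tag is a sensible first choice because it does not depend on plasmid inheritance, but it earns your trust only after comparison with the unmarked parent.

With a plasmid label alone, any cell that loses it disappears from both the images and the selective plates, so an occupied stretch of root can look sparse. Some wild bean rhizobia lose the related pGM01 from roughly a fifth to a half of their cells within 20 unselected generations, although most show no sign of loss. Your construct in pea isolates could go either way, even if a reference strain keeps it.

1. Grow each marked isolate alone without antibiotic for about 20 generations. Two successive 1:1,000 dilutions, each regrown to the starting density, will do.
2. Plate nonselectively and patch about 100 colonies onto tetracycline. Retention is the number that grow divided by the number patched.
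3. For any isolate whose counts decline on plants, inoculate it alone onto axenic peas, recover colonies without antibiotic and patch those too.
4. If retention is near 100% in these checks, accept the counts. An isolate that keeps its plasmid can still colonise badly.
5. Otherwise, regard the counts as minimums. Make a chromosomally tagged version and confirm that it is detectable and matches its parent in growth, colonisation and nodulation. If it fails, try strain-specific PCR or fingerprinting on colonies from nonselective plates of each segment.
6. Compare the counts with nodulation. Unlabelled or partly labelled nodules are a warning. Good nodulation with low counts might reflect loss on the root, though a poor coloniser could also be catching up during infection.

Map the stable isolates with the existing plasmid, and map the rest once their replacement count has been validated.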